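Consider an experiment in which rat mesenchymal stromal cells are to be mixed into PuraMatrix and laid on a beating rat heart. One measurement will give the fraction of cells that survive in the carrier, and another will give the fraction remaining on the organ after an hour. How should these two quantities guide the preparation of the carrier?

Let N be the number of cells applied, s the fraction surviving and r the fraction retained. Assuming that live and dead cells are lost equally readily, the useful dose is

D = N × s × r.

Because the fractions multiply, success in one cannot rescue failure in the other.

The peptide is acidic, so the obvious way to raise s is to neutralize it with NaOH. For rat fetal membrane cells, this actually lowers s within ten minutes.

Sonicating and centrifuging the neutral gel gives good early survival, but the material almost disappears from the heart within an hour. With r near zero, D is near zero too. A tilted plate cannot supply r, since this same gel clings to it.

Unneutralized gel at 0.8–1.0% gives an hour's survival equal to that in saline, with r close to one. Thinner gels run, and at 1.2% or above s falls.

D is therefore best served by acidic peptide in sucrose, mixed with cells in Hanks' balanced salt solution to 0.8–1.0% immediately before application.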